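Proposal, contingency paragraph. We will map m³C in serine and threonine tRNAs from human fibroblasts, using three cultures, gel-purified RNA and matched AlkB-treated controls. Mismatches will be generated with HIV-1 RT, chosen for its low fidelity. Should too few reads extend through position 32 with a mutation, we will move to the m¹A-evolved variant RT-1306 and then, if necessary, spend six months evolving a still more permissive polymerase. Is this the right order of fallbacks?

Review. The candidates are arranged on a single scale of permissiveness, built from their behaviour on other templates. Yet making errors on normal bases, crossing one altered base and crossing another are separate abilities. A shortlist drawn up from the first two can omit the best performer at the third, and working down the list will never reveal the omission.

Here every named candidate is an HIV enzyme, and M-MuLV derivatives have presumably been excluded as likely to stall. Two disappointments would persuade the applicants that existing enzymes are inadequate, and half a year could go into replacing something they can buy.

Despite its M-MuLV ancestry, ProtoScript II crosses m³C and misincorporates heavily. It stalls less than HIV-1 RT and is slightly more mutagenic there than either proposed enzyme. This is unexplained, and the evidence for the ranking is narrow, since it covers one sequence context and the HIV enzymes may do better with more magnesium.

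Please make it the first fallback, or preferably the starting enzyme. Specify the supplied buffer, 1 mM dNTPs and 10 mM DTT, with an hour at 42 °C followed by 16 hours at 35 °C. Add a synthetic m³C spike-in before adapter ligation, and judge any further change by mutated read-through reads as a share of all reads reaching the site, stops included.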